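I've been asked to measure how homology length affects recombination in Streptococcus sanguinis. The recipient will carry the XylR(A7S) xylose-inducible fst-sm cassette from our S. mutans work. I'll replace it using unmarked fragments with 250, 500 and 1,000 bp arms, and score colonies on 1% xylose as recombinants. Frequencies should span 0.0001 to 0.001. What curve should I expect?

Counting every survivor as an event assumes that the background is as low here as in the species the cassette came from. But the balance between tolerating a toxin gene and being stopped by it can shift between hosts, and whatever escapes gets counted as signal.

For A7S in S. sanguinis, the starting estimate is only a fiftyfold reduction, against 10,000-fold in S. mutans. About 2% of unedited cells would form colonies, twenty times my best signal. I'd get a nearly flat curve and might decide that arm length doesn't matter.

One repressor residue makes much of the difference, for reasons nobody has established. A7T is indistinguishable from A7S in S. mutans, yet gives about a thousandfold here, and also in S. gordonii, where A7S fails outright. I'll sequence both cassettes and compare them at my locus, plating several clones with and without xylose. Either could fail there. I want at least a thousandfold reduction and normal uninduced growth. Even that leaves background comparable to my highest frequency, so I'll include a no-DNA control and count recombinants by confirmed marker loss.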